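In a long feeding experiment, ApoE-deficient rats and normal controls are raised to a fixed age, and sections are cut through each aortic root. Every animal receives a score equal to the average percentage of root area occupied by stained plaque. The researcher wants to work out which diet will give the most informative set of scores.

Scores require months of plaque growth, so usable scores equal starting animals multiplied by the fraction surviving. Without ApoE, lipid clears poorly, and richer feed can drive that fraction to zero. Paigen feed (about 21% fat, 1.25% cholesterol, 0.5% cholic acid) can kill every knockout without warning within two weeks, seemingly through pulmonary edema, while normal rats last months. Therefore, secure survival first: choose chow, or pilot something milder in a few closely watched knockouts for at least four weeks. Reports conflict across laboratories, so measure survival in your animals.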